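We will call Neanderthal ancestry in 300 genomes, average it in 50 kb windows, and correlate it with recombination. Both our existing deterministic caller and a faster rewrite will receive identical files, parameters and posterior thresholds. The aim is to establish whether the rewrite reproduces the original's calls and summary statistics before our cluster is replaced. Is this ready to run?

**Review.** Random variation between runs might seem a concern, but the algorithm is deterministic.

The fine-scale correlation catches the eye, because scores can reward an irrelevant advantage, much as a brain-scan smoother can earn better marks simply by averaging fewer points. Neanderthal tracts are longer and more visible where recombination is low, which probably drives some callers' correlations negative. Different callers also agree weakly at this resolution, and well only across several megabases.

These errors matter when the map is read as true ancestry. You are asking only whether two implementations give the same output. A faithful rewrite must miss the same tracts and return the same correlation, however biased, so uneven detection cannot change the verdict. Run it as written, with the 50 kb windows, and accept the rewrite if calls and statistics match within numerical precision.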